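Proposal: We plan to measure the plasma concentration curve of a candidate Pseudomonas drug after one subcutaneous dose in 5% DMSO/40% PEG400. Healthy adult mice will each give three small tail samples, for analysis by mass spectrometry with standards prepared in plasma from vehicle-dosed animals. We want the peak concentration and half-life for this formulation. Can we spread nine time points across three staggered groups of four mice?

Review: Solvent interference with the detector is the obvious concern, but your standards in matching plasma address it.

The plan also resembles those in which a supposedly neutral carrier does some of a treatment's work. That hides a benefit when carrier and drug improve the same outcome, leaving less room for a difference. In infected mice, this mixture can lower Pseudomonas counts and inflammation even from a remote site, and a vehicle group cannot restore the lost contrast.

Your mice, however, have no infection to relieve, and your endpoint is drug concentration. Any influence on absorption is part of the formulation's profile, which is what you want.

Keep the vehicle and the twelve mice. Give each group an early, a middle and a late sample, pool the curve, and estimate half-life from at least three points in the terminal decline.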